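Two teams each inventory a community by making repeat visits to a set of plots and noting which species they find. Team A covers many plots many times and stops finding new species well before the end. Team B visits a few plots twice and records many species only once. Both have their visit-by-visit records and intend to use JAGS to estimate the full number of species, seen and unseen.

**Question 1. What should each team fit and calculate first?**

Each should pilot a data-augmented occupancy model, in which all-zero species are appended and richness N is the sum of binary inclusion indicators. A Beta(0.001, 1) inclusion prior and normal priors with SD near 2.25 on logit-scale community means restrain the extreme upper limits that vaguer choices allow. Enlarge the augmentation until the highest tenth of the span between the smallest sampled N and the ceiling contains under 1% of draws, or use a known regional pool as the cap.

Then estimate the proportion missed by averaging [1 − ψ(1 − (1 − p)^J)]^S over the fitted community, for S plots, J visits, occupancy ψ and detection p.

**Question 2. Team A missed almost nothing, and Team B about a third. Who risks the worse R-hat for N?**

Team A does, although intuition points to B. A wide posterior can be explored easily, whereas a nearly complete inventory can leave indicators switching so rarely that R-hat tops 1.5 or is infinite. One untested explanation is that switching requires a species to occupy no sampled plot. The pattern may change with the sampler, parameterization or prior.

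Extra iterations are no dependable cure. Team A should evaluate the hyperparameters separately, as these usually converge, start the indicators differently across chains, and examine every trace of N. Chains resting at the observed count can mimic precision, so lasting sticking must be reported with the estimate.

**Question 3. If the chains converge, can the totals be trusted?**

Not automatically. Beyond about 15–20% missed, estimates are wide and frequently too large, so B's shows only that species may remain unfound. Both teams should try other priors and covariates, because leaving out relevant predictors can give narrow underestimates. Both should inspect the lower tail of detectability: exaggerating it raises N, even for A, and understating it lowers N. Nothing excludes a group of almost undetectable species. If N is dispensable, modelling a fixed list is quicker.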